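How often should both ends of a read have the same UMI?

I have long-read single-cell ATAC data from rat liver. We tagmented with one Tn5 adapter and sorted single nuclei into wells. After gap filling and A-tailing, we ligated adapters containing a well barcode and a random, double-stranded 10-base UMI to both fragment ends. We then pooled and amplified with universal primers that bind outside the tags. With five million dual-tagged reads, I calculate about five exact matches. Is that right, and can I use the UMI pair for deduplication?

A strand with complementary adapters at its ends can fold so that they pair. When single-adapter fragments get their tags from primers during droplet PCR, this probably lets a still-untagged 3′ end copy the strand's own barcode and UMI, and most dual-barcode reads end up matching.

Your UMIs, however, were ligated. Each end received its own adapter molecule before amplification, and your universal primers simply copy what is already there. The tags are independent, so your calculation is right and ordinary paired-UMI processing applies.

1. Extract both tags and reverse-complement one. Correct the well barcodes against your known list, and set aside reads assigned to two different wells as possible chimeras.
2. Calculate the chance of an exact match as 4^(−L). For L = 10, this is 1 in 1,048,576, giving about five matches among five million independent molecules. PCR duplicates are not independent draws, so make the final comparison using unique molecules. Uneven base composition will raise the rate somewhat.
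3. Check the expectation by shuffling one end's UMIs among molecules from the same well. The real and shuffled edit-distance distributions should look alike, with no substantial peak at zero.
4. Align the inserts and order each UMI pair by the left and right genomic ends. This gives a molecule the same identifier whichever direction it was read in.
5. Group reads by well barcode and insertion coordinates, then cluster the UMI pairs within each group, allowing for sequencing errors. At 2% error per base, only about two thirds of reads have all 20 bases correct, so demanding identity would inflate your molecule count.
6. Keep one representative or consensus per cluster. Correct each UMI using the corresponding end of duplicate reads. The opposite end carries an unrelated UMI and cannot help.

A handful of molecules with identical UMIs is consistent with chance and needs no special treatment.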